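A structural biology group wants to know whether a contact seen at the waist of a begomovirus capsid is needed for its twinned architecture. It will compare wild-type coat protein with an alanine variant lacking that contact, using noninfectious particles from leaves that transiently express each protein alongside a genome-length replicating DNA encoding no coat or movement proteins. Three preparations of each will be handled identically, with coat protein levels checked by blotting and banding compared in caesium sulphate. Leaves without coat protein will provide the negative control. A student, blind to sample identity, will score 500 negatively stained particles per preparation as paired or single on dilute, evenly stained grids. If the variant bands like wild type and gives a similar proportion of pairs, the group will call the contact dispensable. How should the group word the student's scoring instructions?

What would a particle look like if its waist had failed? Scoring only pairs and singles assumes that the halves would drift apart, so I need to know whether anything else could keep them side by side.

Chance neighbors should be rare on dilute grids, and the leaves without coat protein will reveal plant material that resembles capsids. Blotting covers a difference in expression. Caesium sulphate and stain could break fragile particles, but with identical handling that would tend to expose a weakened variant, and the conclusion at risk here rests on seeing no difference.

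The DNA is harder to dismiss. It is supplied to give the coat protein something to package, but a twinned particle holds one genome-length circle of single-stranded DNA, shared between its halves. That circle is a covalent link across the waist. If the alanine variant builds two shells around it and they fail to dock, they could remain tethered, slightly separated or sitting askew. The student would reasonably call them a pair. Their ratio of protein to DNA would be essentially unchanged, so they would also band at the wild-type density. Both tests could therefore declare the contact dispensable when the architecture had actually been lost.

I do not know that the variant will behave this way, but the instructions must allow that outcome to be recorded. They need to describe the junction, with limits on length and waist width fixed beforehand from separate wild-type images. Even then, drying could push some loose halves together, so a match would support normal architecture only at the resolution of negative stain.

I would give the student this wording: "Score a particle as twinned only if its two halves share a long axis and meet at a broad, continuous waist, within the supplied dimensions. Score two halves lying within one shell diameter of each other as loosely paired if they show a gap, offset or point contact, or otherwise miss those limits. Score isolated shells as single. Report all three counts separately."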